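When you follow a flavin semiquinone by absorbance with a partner protein present, a flat trace can hide substantial radical formation. This happens with the electron transfer flavoprotein EtfAB and butyryl-CoA dehydrogenase (Bcd) from Acidaminococcus fermentans. During anaerobic reduction by one equivalent of NADH with Bcd present, absorbance at 377 nm barely changes, yet electron paramagnetic resonance (EPR) shows about one anionic semiquinone per EtfAB at the end. That is more than forms without Bcd, although the size of the gain is uncertain. Reading the trace alone would miss the radical and could misjudge the partner's effect.

Mixing preformed semiquinone with Bcd can also lower the mixture's 377 nm absorbance by about 5% within milliseconds. Binding probably weakens the semiquinone's own absorbance and helps mask its formation, so a fit using free-protein spectra could undercount it. However, the drop could come from the other flavins present, and hydroquinone formation and NADH consumption may explain much of the flat trace.

Check for an optical effect directly. Titrate the flavoprotein anaerobically with dithionite until its 377 nm peak is maximal, then mix it with the partner at working concentrations, for example 40 μM EtfAB and 20 μM Bcd tetramer. Compare the spectrum with the sum of the separate spectra at the same concentrations. Repeat with oxidized flavoprotein, since a change there too means the effect is not specific to the radical. If only the semiquinone mixture changes, compare it by EPR with unmixed semiquinone at the same concentration. A lower radical count means radical loss. An unchanged count points to an optical effect, but does not show which flavin is responsible.

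To measure yield, freeze matched reaction endpoints with and without the partner and record EPR spectra at 130 K under identical, nonsaturating conditions. Calibrate the double integrals against dithionite-titrated semiquinone standards of 5, 10, 20, 40 and 80 μM. Replicate both endpoints before putting a number on the partner's effect.

This behavior applies to EtfAB and Bcd at pH 7.0, with absorbance followed at 4 °C. Don't assume that it carries over to other pairs, flavin-free partners or neutral semiquinones. Even with Bcd present, 377 nm can still time semiquinone formation from the hydroquinone.

If mixed and summed spectra agree for all relevant redox states at your working concentrations, keep using ordinary spectral fitting. If they differ, or the trace is flat where you expect radical, count radicals by calibrated EPR with and without the partner before reporting a yield or a partner effect.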